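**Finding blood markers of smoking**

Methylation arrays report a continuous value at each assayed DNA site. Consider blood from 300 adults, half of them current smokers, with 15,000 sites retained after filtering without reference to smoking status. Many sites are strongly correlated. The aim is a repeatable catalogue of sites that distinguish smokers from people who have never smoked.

Smoking leaves such a strong signal that a few sites can classify well. Pruning until accuracy peaks may consequently discard much of the desired catalogue. Accuracy is equally unhelpful for choosing a ranking: SHAP can match Gini's performance yet yield far fewer sites shared by all resamples.

Use ten train/test partitions and fit 20 differently seeded forests in each, withholding a different validation subset every time. Rank sites by mean normalized Gini importance. Draw a straight line across the ranked curve's extremes and cut where the curve falls farthest below it. Carry the leading sites forward through as many as five cycles. After each cycle, record median AUC and the sites common to all partitions, alongside those found in eight or more.

When the top-performing cycle offers only a handful, consult its predecessors. Check that test performance remains close to the unpruned model's, then replicate in separate donors.

The preference for Gini concerns repeatability, and reports conflict. Assess it for your array by comparing both metrics' selection counts with the partitions held fixed.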